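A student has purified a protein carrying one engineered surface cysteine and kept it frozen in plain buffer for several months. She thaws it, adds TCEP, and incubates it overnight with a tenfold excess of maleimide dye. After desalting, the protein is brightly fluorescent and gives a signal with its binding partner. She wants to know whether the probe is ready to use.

**What might have gone wrong?** Stored cysteines can form disulfide dimers that sometimes resist TCEP. Overnight, maleimide can label lysines instead.

**Doesn't the binding signal settle it?** No. Lysine-labeled protein can also respond to its partner.

**What should she do?** She should reduce fresh protein with 10 mM DTT for 30 minutes and confirm by nonreducing SDS-PAGE that essentially all is monomer. She should then desalt thoroughly, immediately add fivefold dye for two hours, and verify attachment to cysteine alone by tryptic digestion and tandem mass spectrometry.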